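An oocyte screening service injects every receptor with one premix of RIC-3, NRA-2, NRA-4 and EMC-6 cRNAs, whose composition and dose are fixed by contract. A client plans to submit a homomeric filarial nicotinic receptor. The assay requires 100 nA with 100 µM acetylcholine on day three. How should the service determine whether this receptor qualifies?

Several aids are being supplied together, and a mixture can perform worse than its best ingredient. In oocytes, helpers that individually rescue a receptor can jointly suppress its current, probably through disordered assembly, although competition for translation is also possible. This misleads anyone who takes the pool's failure as a verdict on each helper.

Here, however, the verdict wanted is on the premix itself. Suppression may well occur, but it would also occur in every contracted run, so it belongs in the measurement. Success with a lone helper could not qualify the receptor.

The service should inject the complete premix as usual, include a proven receptor as a control, and judge the day-three currents against the 100 nA requirement.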